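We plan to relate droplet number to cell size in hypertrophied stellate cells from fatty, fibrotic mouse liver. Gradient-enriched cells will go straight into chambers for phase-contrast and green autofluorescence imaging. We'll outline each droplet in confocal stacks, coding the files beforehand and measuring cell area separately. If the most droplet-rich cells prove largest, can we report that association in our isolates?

Observer bias is the natural concern, but coded files and separate measurements address it. Picking out the most granular cells does resemble a known trap, in which an indirect score favours damaged specimens. When these cells are sorted, the highest side scatter gives mostly opaque cells without discrete droplets, perhaps injured by sorting. That is why sorts use a ceiling and take the medium band on a linear axis, for a yield of about half intact.

The trap requires scatter to substitute for seeing droplets. Your cells never enter a sorter, and they rank highly only if you can outline many separate droplets, which a uniformly glowing cell can't offer. Keep your most droplet-rich cells, plot count against area for each mouse, and report the association as planned.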